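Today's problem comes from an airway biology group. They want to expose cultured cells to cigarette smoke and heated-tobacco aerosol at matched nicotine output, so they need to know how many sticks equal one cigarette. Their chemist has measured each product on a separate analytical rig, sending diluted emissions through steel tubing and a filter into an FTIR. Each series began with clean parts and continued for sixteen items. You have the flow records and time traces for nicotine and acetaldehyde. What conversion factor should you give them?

The factor is cigarette yield divided by stick yield. If you underestimate that denominator by a third, you prescribe half again as many sticks as they need, and the biological comparison inherits the error.

Many of you would skip the opening sticks and average where the response levels off. But think about what each stick leaves in the tubing and filter. The condensate appears to soak up nicotine and let it go slowly. Successive peaks can become lower and later, and a plateau may just reflect continuing loss. Cigarettes can read steadily on the same equipment, so they cannot vouch for the sticks.

First, subtract the acetaldehyde peak time from the nicotine peak time for every stick. On a clean path, expect nearly zero.

Second, calculate each yield as Y = Q × ∫(C − background) dt. Here Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. Integrate the tail too, and remember that a yield based on peak concentration is only an upper limit.

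Third, plot both quantities in order. Keep stick one and its successors until just before the lag rises or the yield declines. This is the decision that matters most, and it may leave only three or four.

Fourth, request several short repeats with clean, short lines and fresh filters, diluted enough to maintain filter flow while keeping the tail measurable. Average within runs, then take the mean and spread across runs.

Fifth, verify the explanation, because the evidence for it is narrow. Cleaning should restore the early response, air puffs will reveal carryover, and pads analysed by chromatography will show whether even a clean filter removes nicotine.

Now divide the cigarette yield, also checked against pads, by your early-stick mean. Give the biologists that factor, its uncertainty and your cutoff.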